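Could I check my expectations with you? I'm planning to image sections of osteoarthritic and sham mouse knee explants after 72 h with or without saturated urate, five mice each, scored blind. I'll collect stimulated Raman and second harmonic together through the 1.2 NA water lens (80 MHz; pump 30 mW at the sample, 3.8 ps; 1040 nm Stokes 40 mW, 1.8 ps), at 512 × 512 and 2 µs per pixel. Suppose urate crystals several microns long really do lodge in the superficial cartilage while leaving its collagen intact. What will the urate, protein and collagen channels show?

Laser damage could in principle imitate matrix injury. These settings give pulses of about 0.4 and 0.5 nJ, with peak powers near 100 and 280 W. The focal intensity is roughly 10¹¹ W/cm², well below the threshold for optical breakdown. Unstained, wet cartilage absorbs weakly at these wavelengths, so heating during a 2 µs dwell and half-second frame should be around a degree or less, whereas collagen denaturation needs tens of degrees. Photodamage is therefore unlikely.

Section preparation matters more, because water is a solvent for urate. Prolonged aqueous fixation, decalcification or washing could remove micron-sized crystals entirely, while medium left to dry on the surface could create new ones. Briefly rinsed, unfixed, undecalcified cryosections, imaged promptly under a coverslip with minimal liquid, avoid most of this. The immersion water then never touches the tissue.

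The crystals may also contribute to the other channels. Urate deposits can give second harmonic signal, and their birefringence can alter the local collagen intensity. This affects pixels at the crystals rather than the surrounding matrix, and the urate image identifies which pixels to exclude. True urate signal will disappear when tuned off its narrow Raman band.

With the crystals preserved, the urate channel near 630 cm⁻¹ should show bright needles or clusters in the superficial cartilage of affected, urate-treated explants, and only background in untreated ones. Crystals several microns long are readily detected at the roughly 0.4 µm lateral resolution. The protein channel near 2930 cm⁻¹, acquired at a separate pump tuning, should show cells and continuous matrix, perhaps with small dark gaps at the crystals, since urate has no C–H bonds. The second harmonic channel should show collagen like that of the matching untreated group, possibly with bright spots at the crystals. Any surface fibrillation from osteoarthritis itself will appear with or without urate.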